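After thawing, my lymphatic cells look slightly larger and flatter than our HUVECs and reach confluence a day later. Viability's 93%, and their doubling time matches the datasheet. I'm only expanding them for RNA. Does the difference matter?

No, the difference doesn't matter. Lymphatic endothelial cells often look a little larger and flatter than HUVECs and commonly grow more slowly. With 93% viability and a doubling time that matches the datasheet, yours are behaving as they should.

Carry on in their recommended medium, feeding every two days and splitting about 1:3 at 80 to 90% confluence. For RNA, harvest all your samples at a similar passage, confluence and time after feeding, since each affects gene expression. If you're comparing them with HUVECs, give the lymphatic cells their extra day so that the confluence matches.

One nearly confluent well of a six-well plate usually gives plenty for qPCR. Lyse directly in the well to avoid changes caused by trypsinizing, and keep the lysate at −80 °C if you aren't extracting that day. It's also worth freezing a few vials at the first split, so that any repeats can start from early passage cells.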